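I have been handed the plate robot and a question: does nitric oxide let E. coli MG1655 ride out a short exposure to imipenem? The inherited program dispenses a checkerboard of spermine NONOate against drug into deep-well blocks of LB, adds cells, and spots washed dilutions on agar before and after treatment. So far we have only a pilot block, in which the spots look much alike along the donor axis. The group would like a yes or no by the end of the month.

I could stretch the donor axis, but every well would still contain LB. Killing seems to depend on proton motive force (PMF), and although NO blocks terminal oxidases, richly fed cells can apparently keep their PMF by fermenting or using other electron acceptors. The whole grid could look flat at doses that would save most cells on glucose alone. So medium becomes my first variable.

First, I will grow exponential cultures in LB and in minimal salts with 0.4% glucose, and treat each in its own medium. Density, fill volume, shaking and doses must match. Overnight cells will not do, since they may hardly die.

Second, each block needs untreated, donor, drug and donor-plus-drug wells. I will add about 50 µM CCCP, with and without imipenem, because this uncoupler should protect even in LB. If CCCP or donor kills alone, I will lower it. Lethal NO can synergize with the drug, which is a different question.

Third, from the colony counts I get S = final CFU / initial CFU, then protection = log10(S with both / S with drug alone). Imipenem must kill well in both blocks for that comparison to mean anything.

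Fourth, after about 15 minutes of NO, I will read 1 µM DiSC3(5) in buffer containing amino acids for LB cells or glucose for the others. Each set gets untreated and depolarized references. Brighter means more depolarized, and size matters, since a partial shift may protect little.

Then I decide. More depolarization and protection on glucose means medium-dependent tolerance. Rescue by CCCP alone sends me to dose, donor decay and detoxification. Killing despite deep, lasting depolarization counts against the mechanism.

The evidence behind this rests on few replicates, and the dye sees only the electrical part of PMF. Growth arrest or unequal NO exposure could contribute, so I will log growth too. My yes or no will name its medium.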